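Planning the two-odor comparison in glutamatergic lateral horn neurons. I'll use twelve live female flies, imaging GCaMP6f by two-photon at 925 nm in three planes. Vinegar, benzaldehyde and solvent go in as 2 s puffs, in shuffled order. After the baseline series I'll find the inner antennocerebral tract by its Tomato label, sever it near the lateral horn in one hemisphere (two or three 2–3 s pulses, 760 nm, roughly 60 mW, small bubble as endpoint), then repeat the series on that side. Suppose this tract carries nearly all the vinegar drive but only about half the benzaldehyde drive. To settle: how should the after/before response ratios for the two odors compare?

I start with what laser transection needs in order to work: a compact, identifiable bundle, shallow enough for a tight focus, with room between it and the cells being recorded. The fly's inner antennocerebral tract suits this well. It is discrete and labeled, and nonlinear absorption at 760 nm concentrates damage around the focus. A small bubble indicates local disruption, although I would confirm a lasting gap in the Tomato signal once it clears.

Could the cutting depress odor responses generally? The lesion is near the lateral horn, so this is a fair concern. However, I would expect damage on a rough scale of micrometers to ten or so micrometers, against a neuropil several tens of micrometers across. General depression would also tend to scale both odors together. If it removed a third of all responsiveness, illustrative ratios of 0.1 and 0.5 would become about 0.07 and 0.33. To erase the contrast, it would have to push benzaldehyde into the noise, which is unlikely after a few brief, focused pulses. Stable resting fluorescence and a surviving benzaldehyde response would argue against such injury.

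I also wonder whether half the drive means half the fluorescence. Spike thresholds, remaining inhibition and GCaMP6f nonlinearity could put the benzaldehyde ratio below one half, while saturation before the cut could put it above. Reversing the order would require a nearly eliminated vinegar input to preserve its response better than a halved benzaldehyde input, and nothing here suggests that.

I therefore expect the after/before ratio to be clearly lower for vinegar than for benzaldehyde. After solvent subtraction, vinegar should fall to near zero, roughly 0 to 0.2, while benzaldehyde should remain at roughly 0.5. The ordering is firmer than the exact values, and the planned comparison should reveal it.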